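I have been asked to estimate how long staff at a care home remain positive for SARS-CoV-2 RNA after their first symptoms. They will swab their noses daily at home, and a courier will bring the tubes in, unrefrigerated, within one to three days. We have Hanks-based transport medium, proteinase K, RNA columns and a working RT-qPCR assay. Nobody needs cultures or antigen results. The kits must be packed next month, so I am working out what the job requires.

I must put the proteinase K in the tubes before they go out. If I add it on receipt, nasal RNases will have had days to work. Weak samples from late in an infection could turn negative, and I would underestimate how long people stay positive. I would also have to open infectious tubes. Hanks-based medium is a poor choice, since it can lose signal even with enzyme present.

Will dilute enzyme keep? It stays active in plain water for a couple of weeks at room temperature, without additives. My plan is therefore as follows.

1. I will fill each tube with 980 µL of nuclease-free water and 20 µL of 20 mg/mL proteinase K, giving 0.4 mg/mL, and replace batches after two weeks.
2. Swabs will go straight in and be processed within three days.
3. I will heat the unopened tubes for 30 minutes at 37°C and 30 minutes at 75°C, treating them as infectious until inactivation is validated on our equipment.
4. I will purify the RNA, because skipping extraction costs two to three cycles and weak positives matter here.

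The stability evidence is thin, the sensitivity gain over later addition is unmeasured, and hot journeys are untested. I will let stored and fresh enzyme digest BSA for an hour and look for loss of the 66 kDa gel band, using dilutions to expose partial weakening.

I will also spike intact virus at two levels, one near the detection limit, into fresh and aged tubes, with and without pooled nasal fluid. After zero, one and three days at our worst courier temperature, I will extract them beside a reference in commercial RNA stabilizer. At ideal efficiency, fold loss is 2^ΔCq, where ΔCq is the delay in cycles. Finally, I will validate with paired patient swabs before reporting any durations.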